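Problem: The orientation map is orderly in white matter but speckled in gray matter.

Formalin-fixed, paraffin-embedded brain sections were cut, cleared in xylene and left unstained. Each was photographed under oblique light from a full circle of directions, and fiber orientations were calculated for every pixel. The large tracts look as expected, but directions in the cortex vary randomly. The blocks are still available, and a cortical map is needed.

Likely cause: Dewaxing leaves tissue almost transparent, so gray matter scattering sinks into noise while tracts remain measurable. Speckle therefore does not establish fiber loss.

Remedy: Cut a new 5 µm section, dry it below the wax's melting point, and scan it still in paraffin, without solvents or stain. Reset the exposure on this much brighter section and hold it constant across angles. Staining the old slide restores only some orientations.

Check: Evidence for the gray matter benefit is limited, so confirm that locally coherent directions recur in an adjacent waxed section.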